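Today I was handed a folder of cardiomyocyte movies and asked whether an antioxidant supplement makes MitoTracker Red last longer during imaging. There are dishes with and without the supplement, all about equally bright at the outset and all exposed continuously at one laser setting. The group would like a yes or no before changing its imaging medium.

My first instinct is to average each cell, but what would that count? Dye released by light-injured mitochondria can settle in the endoplasmic reticulum and remain fluorescent. The more damaged cells might hold steady or brighten, and I could pick the worse medium.

So I need the mitochondrial signal itself. These organelles shift and fade, which means a fresh mask and fresh automatic threshold per frame. I'll run Otsu on a gently blurred copy, then read intensities from the originals. Wherever masks start including reticulum or losing weak mitochondria, my curve ends.

With M as the masked mean and B as cell-free background, I'll compute [M(n) − B(n)]/[M(1) − B(1)] for frame n and draw the whole-cell version alongside. My answer will rest on time to 20% mitochondrial loss and endpoint retention.

That mixes bleaching, leakage and swelling, so I also want the background-corrected ratio of surrounding cytoplasm to mitochondria, plus time to 125% of initial width. I don't know how well this masking works in such crowded cells. I'll vary the threshold and request a reticulum marker check.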